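Cosolvent simulations are supposed to reveal hidden protein pockets by surrounding the protein with small probes. I've been reading that aromatic probes, at the high concentrations used, can gather into stacks despite having the same charge. Fewer remain available, so openings may be missed.

My other reading concerns choosing tolerated doses of a plant extract. Diluted from ethanol into medium, it can appear to spare gut cells at the top dose while making them leaky lower down, perhaps because harmful constituents come out of solution. Both methods trust nominal concentration just where it is least dependable.

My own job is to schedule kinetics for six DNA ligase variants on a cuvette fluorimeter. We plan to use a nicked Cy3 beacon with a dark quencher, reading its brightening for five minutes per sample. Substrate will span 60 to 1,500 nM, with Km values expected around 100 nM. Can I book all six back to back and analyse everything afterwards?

That schedule commits every run to high loadings before I know how the material behaves there. If its molecules get in each other's way, extra material can yield less response. The beacon would be my stacked probe or top extract dose, and I could finish the week with six underestimated Vmax values and too few low points to rescue them.

I know that one TAMRA/DABCYL beacon has a ceiling near 300 nM, beyond which its signal lags while ligation apparently carries on. The cause is unsettled, and for Cy3 this is only a suspicion. I'll therefore book a pilot first, with eight concentrations from 11 to 225 nM plus 300, 600 and 1,200 nM. I'll leave the next day free to check any downturn on a urea gel with quencher-free substrate, before entertaining inhibition. The six variants will then run safely below any lag, even if that reaches only twice Km. High points stay only if they rise promptly and agree with the gel.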